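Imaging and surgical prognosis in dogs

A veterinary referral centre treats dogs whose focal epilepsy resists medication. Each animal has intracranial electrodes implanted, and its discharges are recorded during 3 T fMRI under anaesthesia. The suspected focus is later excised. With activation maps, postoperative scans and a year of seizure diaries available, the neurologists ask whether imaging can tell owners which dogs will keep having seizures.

Implanted contacts dim the MRI signal around them, over about 1.75 cm at 3 T. The tissue that matters may therefore appear as a minor cluster, and removing it may help while the brightest peak survives. Calling every surviving maximum a predicted failure would give many owners needless bad news.

Threshold positive responses at z > 3.1 with cluster P < 0.01. Use maps whose highest and second-highest cluster peaks meet 0.0813·z1 + 0.6135·(z1 − z2) > 1, and overlay the cavity.

Give a poor prognosis only if no significant cluster was excised. If surgery missed the maximum but took part of its cluster, or took a lesser cluster, record the result as indeterminate and tally these two patterns apart. Use Fisher's exact test to compare good and poor outcomes between maps with the maximum excised and maps with nothing significant excised. Even excising the maximum guarantees nothing.

These rules come from limited human evidence that is inconsistent across centres. Verify them against the diaries, at several thresholds, before advising owners.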